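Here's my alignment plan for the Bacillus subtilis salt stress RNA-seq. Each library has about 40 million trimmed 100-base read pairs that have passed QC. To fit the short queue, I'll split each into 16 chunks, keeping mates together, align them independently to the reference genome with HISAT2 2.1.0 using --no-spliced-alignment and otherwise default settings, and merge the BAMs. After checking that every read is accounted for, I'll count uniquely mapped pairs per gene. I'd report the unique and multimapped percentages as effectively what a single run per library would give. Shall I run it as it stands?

Splitting only matters if the fate of one pair depends on which other pairs accompany it. Mates stay together and trimming is already done, so each pair reaches the aligner with the same names, bases and qualities it would have had in a single run.

Inside HISAT2, the obvious route for reads to influence one another is that splice sites discovered from earlier reads are reused for later ones. Smaller chunks would discover fewer sites, which could move reads between the unique, multimapped and unaligned categories, even in a bacterium where the junctions are spurious. But --no-spliced-alignment closes that route.

Next I wonder about reads from the roughly ten rRNA operons of B. subtilis. Every chunk sees the whole reference, so these reads meet the same competing locations. Tie breaking is seeded from the read itself by default, and a different choice of primary location would still leave a multimapper classed as a multimapper. Long fragments could lose concordant status under the default 500-base limit, but that limit is fixed, so it treats chunks and whole libraries alike.

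At merging, a job killed by the queue could leave a missing or truncated BAM, which the planned read accounting would catch. Merging preserves the flags and NH tags that identify unique pairs, and counting happens afterwards, so weakly expressed genes face no per-chunk threshold. Percentages calculated from the library totals then have the same denominator as a single run.

I find no step where chunking should materially change the result, and I am confident the unique and multimapped percentages can be reported as planned. Yes, run it as it stands.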